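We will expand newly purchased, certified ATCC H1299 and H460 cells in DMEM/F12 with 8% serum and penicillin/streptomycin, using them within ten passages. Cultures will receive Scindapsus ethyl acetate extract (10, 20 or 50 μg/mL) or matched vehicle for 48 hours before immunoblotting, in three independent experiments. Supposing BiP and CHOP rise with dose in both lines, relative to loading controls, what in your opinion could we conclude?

BiP is an endoplasmic reticulum chaperone induced by the unfolded protein response, and CHOP is a transcription factor induced largely through its PERK–ATF4 branch. The question is whether something other than extract-induced ER stress could raise both in proportion to dose.

Unnoticed mycoplasma is one candidate. Penicillin and streptomycin do not reliably control it, and infection can deplete amino acids and alter stress signalling. However, treated and vehicle wells come from the same cultures, so an infection would affect both. To create the result, it would have to interact with the extract in a graded way, in both lines and across three experiments. Newly purchased, certified cells used within ten passages are unlikely to be infected at all, and an infection would more probably shift the baseline or the size of the response than invent it. Routine testing is sensible, but this possibility does not weaken the reading appreciably.

A second consideration is marker specificity. CHOP also rises with amino acid shortage, oxidative damage and other triggers of the integrated stress response, so CHOP alone would be ambiguous. Those triggers do not generally give a strong BiP response unless the ER is also disturbed, which makes the parallel rise much more informative. Solvent effects are covered by the matched vehicle.

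The reasonable conclusion is that the Scindapsus extract raises BiP and CHOP dose-dependently in H1299 and H460 cells over 10 to 50 μg/mL at 48 hours, indicating ER stress with activation of the unfolded protein response. The blots do not identify the active constituent or show that this stress causes cell death. That further claim would need a death assay combined with an intervention such as CHOP knockdown.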